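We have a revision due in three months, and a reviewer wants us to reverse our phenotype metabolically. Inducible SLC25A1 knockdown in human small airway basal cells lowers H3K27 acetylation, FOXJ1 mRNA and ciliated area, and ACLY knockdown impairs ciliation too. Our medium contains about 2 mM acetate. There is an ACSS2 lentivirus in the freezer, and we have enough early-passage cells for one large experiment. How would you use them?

Your cells already fail with about 2 mM acetate around them, so more may add nothing. The freezer virus could raise total acetyl-CoA, but with acetate it will probably cost you further ciliated cells. This fate appears to need the supply that ACLY makes from citrate.

Spend most of your inserts on getting citrate into the SLC25A1 knockdown. Order an SLC13A5 vector now, because basal cells express very little of that importer. Run vector and SLC13A5, each with and without citrate, beside uninduced controls, and verify higher intracellular citrate. Plan enough replicates to detect an incomplete rescue. Include hairpin-resistant wild-type SLC25A1 and transport-dead R282H at comparable expression.

Harvest around day 2 of air exposure for FOXJ1 promoter accessibility and H3K27 acetylation. Keep the rest until day 21 for cilia, FOXJ1 transcripts and goblet cells.

Use spare inserts for ACSS2, acetate, both and neither, with and without knockdown. Present that to the reviewer as a test of source. Any worsening could reflect separate pools or overexpression damage, and the uninduced wells will help you judge which.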